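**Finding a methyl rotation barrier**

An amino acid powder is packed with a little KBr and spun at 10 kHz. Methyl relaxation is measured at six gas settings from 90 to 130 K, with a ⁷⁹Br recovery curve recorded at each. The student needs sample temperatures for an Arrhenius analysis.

A hasty fit against gas settings would miss spinning-induced heating and bias the barrier. Use the usual KBr calibration: fit each recovery, then solve T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶, in seconds and kelvin.

Near room temperature, weak sensitivity can distort this thermometer's offset and span. Reports differ, so work there deserves a check against the bromine shift and methanol. These measurements, however, lie around 100 K, well within the calibrated range, where a 2% relaxation error costs only about 1 K. Proceed with the T1 temperatures.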